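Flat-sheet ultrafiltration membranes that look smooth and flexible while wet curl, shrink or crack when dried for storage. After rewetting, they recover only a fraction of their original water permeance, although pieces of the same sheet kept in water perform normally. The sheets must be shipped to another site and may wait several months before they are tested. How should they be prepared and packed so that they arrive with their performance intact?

Soak them in glycerol before any drying. Capillary forces collapse the pores as water evaporates, largely irreversibly, and glycerol stays behind to hold them open.

Rinse out residual solvent, soak the never-dried sheets overnight in 20 to 30% aqueous glycerol, then drain and air-dry at room temperature. Seal them flat in polyethylene bags between clean plastic sheets, with rigid backing and no desiccant. Ask the recipient to soak them and flush with water for 30 to 60 minutes before testing. Trial one coupon first, and raise the glycerol to 40 or 50% if permeance drops.

If glycerol would interfere with later analysis, ship them sealed wet in 1% sodium metabisulfite to prevent microbial growth. Keep them cool, never frozen, and renew the solution if its pH falls towards 3.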